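When does the signal that a blocker removes belong to its target? I've been reading about labelled antibody fragments carrying cell-penetrating peptides. Whatever excess unlabelled fragment displaces is counted as receptor binding. Yet it can displace label from cells that supposedly lack the receptor, so the count can come out too high.

Then there is BES, used to shut down methanogenic microbes and so measure their output. In oxygen-rich lake water it can boost methane from elsewhere, perhaps photosynthetic bacteria, and the estimate comes out too low. The chemistry is unrelated, but both subtractions conceal a second action.

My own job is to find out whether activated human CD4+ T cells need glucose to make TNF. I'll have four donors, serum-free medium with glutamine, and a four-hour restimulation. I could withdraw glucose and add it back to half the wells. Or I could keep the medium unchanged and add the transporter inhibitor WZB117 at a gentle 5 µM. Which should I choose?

The second option is another subtraction, with WZB117 as blocker and TNF as signal. The hidden term could be respiration, which also supplies these cells. Losing it would presumably reduce TNF, so I would overestimate, as with the antibody fragment, although that consequence hasn't been tested.

A small dose feels safe, but this drug can cut oxygen consumption at just 1 µM, probably off-target, and needs roughly 100 µM to stop glycolysis. Going lower could keep the unwanted action and lose the wanted one. Nor do I have target-free cells from which to calculate a correction.

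I'll choose withdrawal and add-back. Since labs disagree about the drug, I'll check it before using it even as supporting evidence: 1 to 100 µM, 25 minutes of oxygen readings without glucose, then glucose to 1 g/L for acidification. If no dose strongly blocks glycolysis while preserving respiration and viability, I'll treat WZB117 as inhibiting both pathways.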